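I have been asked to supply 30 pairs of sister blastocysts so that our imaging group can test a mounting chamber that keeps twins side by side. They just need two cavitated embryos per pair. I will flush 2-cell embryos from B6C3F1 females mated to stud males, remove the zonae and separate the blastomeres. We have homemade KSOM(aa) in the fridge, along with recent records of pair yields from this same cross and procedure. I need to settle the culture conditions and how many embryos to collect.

Is there any reason to distrust our medium here? The case I know to watch for is split parthenotes, which can largely fail in KSOM(aa) even while intact parthenotes and split fertilized embryos develop. For those I would start with a single-step human IVF medium and compare media before committing to numbers. But these embryos come from matings. They are fertilized, so that combination is absent, and our records describe the very material I will use. KSOM(aa) will do.

1. I will take three fractions from the records: s for pairs surviving separation, q for surviving pairs that give two blastocysts, and r for pairs recovered through handling. I will use a lower confidence bound for q to allow for a poor week.

2. I will collect 30/(s × q × r) 2-cell embryos, rounded up, and convert that to females using our usual number per donor. There is no activation loss to include.

3. I will equilibrate the KSOM(aa) beforehand and keep the dishes, volumes and gas as they were in the recorded runs, so that those rates still apply.

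4. I will time collection for soon after first cleavage, remove the zonae, and separate the cells gently. Each will be cultured alone, labelled so that I can find its sister. A few embryos will stay intact as a routine culture check.

5. After about 72 hours, I will score each pair as giving two, one or no blastocysts, and hand over the complete pairs.

Fertilized halves may end up with fewer cells in KSOM(aa) than in clinical media. That would deserve thought if anyone were measuring lineage sizes, but the chamber test only needs blastocysts. I have no reason to buy new media or spend mice on a comparison, so I'll book the matings.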